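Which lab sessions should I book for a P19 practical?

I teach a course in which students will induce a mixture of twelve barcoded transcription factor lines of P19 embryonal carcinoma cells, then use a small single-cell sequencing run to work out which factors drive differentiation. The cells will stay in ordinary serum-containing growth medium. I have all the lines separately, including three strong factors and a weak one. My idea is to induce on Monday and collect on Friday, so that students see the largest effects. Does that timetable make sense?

Try a rehearsal before fixing Friday. In pools of mouse embryonic stem cells in serum and LIF, many strong factors change expression within a day. Some then become scarce, presumably because differentiating cells compete poorly with their fast-growing neighbours. A harvest after three to five days finds fewer hits than one after a day. If P19 cells do likewise, your students could overlook the best factors.

Plate your three strong lines and the weak one separately in the class medium, each with and without inducer. At 24 and 72 hours, count the live cells and run qPCR for a few pluripotency and lineage markers.

In the practical, have students tabulate both how far each factor's cells have moved from controls and how many cells were recovered. They should learn that a nearly empty row does not make a factor inactive.

If your rehearsal shows marker changes at 24 hours and the strong lines falling behind at 72, book Tuesday for the main collection and Thursday for a smaller look at slow responders. If it does not, book Friday.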